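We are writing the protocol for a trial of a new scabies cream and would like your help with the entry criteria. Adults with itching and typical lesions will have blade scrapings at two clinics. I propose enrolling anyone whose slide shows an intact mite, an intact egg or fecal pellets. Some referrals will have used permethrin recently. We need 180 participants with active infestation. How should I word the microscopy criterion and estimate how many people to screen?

Your wording excludes anyone whose slide holds only pieces of mite or shell. About a third of scrapings with scabies material have fragments and no intact mite or egg, so you could turn away up to that share, less those who qualify through pellets. Whether the blade or hatching produces the pieces, your criterion treats them the same. Your clinics may have a different share, and formal fragment scoring might add no true cases to what their readers already recognise, so settle this before recruitment.

1. Define five categories. A mite shows mouthparts and most of its body in one field. An egg has a complete shell. Mite fragments are mouthparts, legs or body pieces, down to a long bristle or a few spines. Shell fragments are joined or single halves, slivers or irregular scraps. Pellets count only in piles.

2. Require a second reading of slivers and scraps, which look like artefacts. Most fragment positives rest on mite parts or larger shell pieces, so don't discard the whole class over these.

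3. At each clinic, collect consecutive slides until about 30 to 50 are positive by routine reading. Have a second reader, blind to the results, list every feature on every slide. Count the routine negatives with fragments on which two readers agree.

4. List recently treated patients separately. Fragments alone do not show that mites are alive, so don't enrol these patients on that evidence.

5. Calculate positivity with and without fragments. Divide 180 by the locally observed proportion eligible under your chosen rule, then allow for refusals. Treat old counts that excluded fragments as minimums, and don't scale them up by a fixed factor.

If the negatives hold no agreed fragments, keep the current reading. If they do, admit untreated, symptomatic patients with fragment-only slides, record that basis for entry, and prespecify analyses with and without them.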